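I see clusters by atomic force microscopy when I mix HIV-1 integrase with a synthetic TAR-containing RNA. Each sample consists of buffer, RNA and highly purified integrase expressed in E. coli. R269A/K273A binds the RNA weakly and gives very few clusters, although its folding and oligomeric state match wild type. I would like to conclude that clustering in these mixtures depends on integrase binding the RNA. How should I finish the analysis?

The integrase residues that contact RNA also support binding to the host protein INI1/SMARCB1, so R269A/K273A impairs both interactions. That confounds phenotypes from cells or particles, where either loss could matter. Your mixtures contain only bacterially expressed integrase, synthetic RNA and buffer. There is no INI1 for the mutant to lose, so the usual interpretation holds and you need no INI1 assay.

Compare wild type and mutant at identical protein and RNA concentrations. Hold salt constant, because high salt weakens RNA binding, and match incubation times and surface preparation. Image each protein alone and the RNA alone to identify aggregates or deposition artefacts.

Fix a height or volume threshold for a cluster before scoring, then count randomly selected fields without knowing the sample identity. Repeat with independent protein preparations and use those as your replicates.

If clusters require RNA and are consistently scarce with the mutant, your folding and oligomerisation controls support the conclusion you propose. Report that clustering in this purified system depends on RNA binding by integrase.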